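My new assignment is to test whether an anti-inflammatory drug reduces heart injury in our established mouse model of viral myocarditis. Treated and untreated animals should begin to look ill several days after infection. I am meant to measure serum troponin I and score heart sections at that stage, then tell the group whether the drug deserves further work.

First I need to map troponin in a few untreated, infected mice, starting while they still look well. With anthrax lethal toxin, some mice have high values early and normal ones once sick, despite damaged hearts. Other labs see troponin persist later, and a virus may behave differently again, so I must allow for a peak on either side of symptom onset.

I will begin with 24 and 48 h, plus 6–8 h if practical. Since this disease develops over days, I will continue through 72 h and the expected illness, recording signs throughout. Mock-infected controls get matching bleeds. I will use veins to avoid contamination from cardiac puncture, and separate groups wherever collection is terminal.

If troponin fades early, a late comparison could hide a real drug benefit. If it stays up, I need late samples too. Normal-looking sections alone won't persuade me that a heart escaped injury.

I will hold the drug comparison until I have that curve, then bleed both arms at the times when untreated mice show elevation.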